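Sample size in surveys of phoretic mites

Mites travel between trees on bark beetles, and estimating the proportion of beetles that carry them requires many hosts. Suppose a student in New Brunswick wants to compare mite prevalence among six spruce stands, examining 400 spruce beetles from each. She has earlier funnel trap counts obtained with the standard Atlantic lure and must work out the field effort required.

The effort depends heavily on whether the bait resembles the local pheromone. Extrapolating from the frontalin-based Atlantic lure builds its mismatch into the budget. Eastern beetles are better matched by MCOL, seudenol and spruce terpenes without frontalin, which may need only a quarter to a tenth as many traps. Because that estimate is thinly supported, the student should first run both baits in randomized blocks, alongside the eastern blend with frontalin restored. Traps per stand then equal 400 divided by the best bait's catch of confirmed spruce beetles per trap.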